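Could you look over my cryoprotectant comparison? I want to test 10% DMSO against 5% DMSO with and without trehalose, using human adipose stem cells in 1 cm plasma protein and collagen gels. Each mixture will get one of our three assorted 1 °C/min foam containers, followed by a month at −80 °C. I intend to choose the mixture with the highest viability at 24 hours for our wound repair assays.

Put every mixture through the same container, using one batch of gels. Containers sharing that label can differ roughly threefold in cooling time. With 10% DMSO, gels from a faster one can match on next-day viability yet secrete less and suffer more death later, so your design could pick the wrong mixture.

First log a medium-filled vial in each loaded container. Select one that reliably takes about 30 minutes, or somewhat longer, from −10 to −40 °C. Then measure dead fraction, cell numbers and IL-8 at 24 and 96 hours alongside unfrozen controls. Choose the mixture that best combines stable survival, growth and accumulating secretion.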